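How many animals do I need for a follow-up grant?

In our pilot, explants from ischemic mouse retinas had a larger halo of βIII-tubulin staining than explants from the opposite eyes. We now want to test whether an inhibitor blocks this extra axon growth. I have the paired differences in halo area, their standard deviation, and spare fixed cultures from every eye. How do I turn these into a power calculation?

Best answer: You first need an effect size that belongs to axons. That halo can include βIII-tubulin-expressing astrocytes and Müller cells, which emerge more abundantly from ischemic tissue. You could be budgeting to block growth that never occurred.

Label your spare cultures for both βIII-tubulin and GFAP. Score them blind, counting slender, unbroken tubulin-positive fibers that lack GFAP as they pass 200 µm from the tissue margin. Separate overlapping fibers by confocal imaging. Calculate one mean per eye. If an ischemic advantage remains, base your power calculation on those paired differences and their variability.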